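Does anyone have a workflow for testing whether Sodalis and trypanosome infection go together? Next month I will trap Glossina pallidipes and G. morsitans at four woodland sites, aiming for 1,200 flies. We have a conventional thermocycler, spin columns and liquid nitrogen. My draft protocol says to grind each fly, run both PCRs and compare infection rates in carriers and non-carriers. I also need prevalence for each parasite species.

Grinding the whole insect is common, but it confuses being infected with having eaten infected blood. Trypanosome DNA from a meal is reportedly detectable for as long as eight days in the abdomen and only one day in the head. Residue positivity is roughly the infected fraction of meals times the detection window, divided by the feeding interval. With 3% of meals infected and a meal every three days, that is up to 8% of abdomens versus 1% of heads.

So use the head plus proboscis. It includes foregut and salivary ducts and gives you T. vivax, T. congolense, T. brucei and Sodalis together. People expect T. brucei to be almost absent because dissected glands are so rarely infected, yet it can turn up in several percent of heads.

1. Drop your catch straight into 95% ethanol to protect the wings, then age the flies by wing fray.
2. Take off each head, proboscis included, with an unused blade. Keep the body in another tube.
3. Freeze the head tube in liquid nitrogen, crush the tissue, purify on a column and elute in about 60 µL.
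4. Use ITS1 for trypanosomes and the chromosomal haemolysin gene for Sodalis, which is said to be more dependable than plasmid targets.
5. Confirm that negatives amplify with tsetse primers, and sequence representative positives. If Sodalis seems absent, borrow a qPCR machine, as low densities escape conventional PCR.
6. For each parasite, run a logistic regression on Sodalis status, sex, age and one factor combining site and fly species. Sodalis ranges from absent to nearly universal among populations, so a pooled comparison can mislead. Add interactions only if positives are plentiful.

The clearance times are preliminary, and sensitivity against dissection is unknown. Compare heads and abdomens in a subset if you can, remembering that abdomen-only signals could be leftovers or young infections. A positive head may reflect that day's meal and does not prove transmissibility. Questions about midgut establishment or maturity still need dissection.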